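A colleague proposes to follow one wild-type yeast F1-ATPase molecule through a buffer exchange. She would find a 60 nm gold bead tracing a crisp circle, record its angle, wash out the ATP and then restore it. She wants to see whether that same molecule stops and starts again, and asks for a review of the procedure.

These traces arise as the shaft swings a bead around, and a crisp orbit makes each turn easy to follow. Choosing such orbits matters when estimating population maximum speed. For this enzyme with these beads, picking and timing circles comes out around 20% below an analysis that selects and measures by power spectrum.

Her molecule is compared only with itself, however, and she needs only to see it stop and resume. She should mark the exchanges on its angle trace and run the experiment as proposed.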